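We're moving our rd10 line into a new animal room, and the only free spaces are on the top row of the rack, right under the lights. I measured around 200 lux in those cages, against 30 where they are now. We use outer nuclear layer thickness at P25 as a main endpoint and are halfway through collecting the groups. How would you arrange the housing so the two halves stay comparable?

I'd shade the cages back to 30 lux before moving any mice, because light accelerates rd10 degeneration and 200 lux could thin the outer nuclear layer by P25.

- Fit an opaque shelf above the row without blocking airflow, or swap places with a less sensitive line.
- Measure inside each cage at mouse height, front and back, and match the light cycle and nesting material.
- Shade breeders too, so pups get the same exposure from birth.
- Collect every group in both rooms, and include room as a block in the analysis.

Compare the first untreated rd10 litters with your earlier ones to catch any shift. If you can't match the light, finish this cohort in the old room, as rotating cages won't make the halves comparable.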